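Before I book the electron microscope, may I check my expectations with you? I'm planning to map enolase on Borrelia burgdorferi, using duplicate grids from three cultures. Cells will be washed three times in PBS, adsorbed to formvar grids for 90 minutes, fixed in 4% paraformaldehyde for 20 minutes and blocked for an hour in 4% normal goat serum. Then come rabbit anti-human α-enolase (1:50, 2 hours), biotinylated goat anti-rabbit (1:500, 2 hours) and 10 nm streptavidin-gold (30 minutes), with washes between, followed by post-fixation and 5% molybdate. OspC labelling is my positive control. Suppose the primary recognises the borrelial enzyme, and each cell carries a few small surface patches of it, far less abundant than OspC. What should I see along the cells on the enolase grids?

A sparse signal is more vulnerable to background than an abundant one, so strong OspC labelling does not by itself validate a few particles on the enolase grids. The secondary or streptavidin-gold could stick to fixed cells or formvar. To obscure the result, however, that sticking would have to produce several clusters per cell. After an hour in goat serum, with a goat secondary at 1:500 and intervening washes, occasional scattered particles are more likely. Streptavidin has low nonspecific binding, and any endogenous biotin should be largely inaccessible.

The primary also differs between the two sets of grids, so its background does not cancel. At 1:50, some rabbit IgG may stick, and one bound antibody can recruit several gold particles. Matched nonimmune rabbit antibody and a grid without primary would measure these backgrounds, although neither is expected to give consistent cell-associated labelling.

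Finally, three washes and 90 minutes unfixed can damage the fragile outer membrane. This matters more for enolase, with its large internal pool, than for OspC. Exposing that pool also requires a breach of the inner membrane, however, and without detergent or drying before labelling, this should affect a minority of cells. Grids should stay wet, and cells with released flagella or obvious disruption should be excluded.

Under the stated assumptions, intact cells should show a few small clusters of 10 nm gold, with some single particles, separated by long unlabelled stretches. Labelling should be much lighter than for OspC but above the surrounding film and negative controls. Some cells may show none because their patches face the support or escape labelling. The antibody layers can place gold roughly 20–30 nm from its target, so cluster size will not directly give patch size or enzyme number.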